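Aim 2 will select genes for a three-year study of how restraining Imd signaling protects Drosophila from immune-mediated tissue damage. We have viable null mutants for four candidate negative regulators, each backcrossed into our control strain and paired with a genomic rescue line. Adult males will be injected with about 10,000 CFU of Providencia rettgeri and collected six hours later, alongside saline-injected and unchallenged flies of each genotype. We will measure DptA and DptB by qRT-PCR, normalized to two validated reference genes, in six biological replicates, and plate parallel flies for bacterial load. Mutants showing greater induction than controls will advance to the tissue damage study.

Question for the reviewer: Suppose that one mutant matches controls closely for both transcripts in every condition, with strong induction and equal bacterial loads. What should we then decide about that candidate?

A match at six hours would show that this gene is not needed to limit Diptericin transcripts at rest or during a strong, ongoing infection. That is narrower than showing that it does not restrain Imd signaling.

Several explanations for a false negative are already covered. The allele is null, so residual function is unlikely, and backcrossing limits background effects. Equal bacterial loads argue against a hyperresponsive mutant looking normal because it has cleared the stimulus. Strong induction shows that the challenge and assay worked, and a close match across six replicates makes a large hidden difference at that time unlikely.

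The difficulty lies in what happens to the inoculum. Ten thousand live P. rettgeri will multiply and keep shedding peptidoglycan, so receptor stimulation is probably near maximal at six hours. Removing a brake may add little when transcription is already close to its ceiling. Moreover, peptidoglycan must eventually be degraded, receptors removed and active Relish cleared. A gene acting at any of these steps could have little effect on the rise yet determine whether the response ends promptly or persists for days. Many such regulators are themselves induced by Imd, so their protein may only be starting to act when the flies are collected.

The saline and unchallenged groups do not close this gap. They argue against spontaneous activation and an exaggerated wound response, but neither tests recovery from substantial bacterial stimulation. Since prolonged signaling is a plausible cause of tissue damage, the selection rule could discard the very candidate best suited to the three-year study. I am confident that this blind spot exists, although the result would give no positive evidence that this particular gene falls within it.

The candidate should be recorded as unresolved and given one further test before exclusion. I would inject a submaximal dose of heat-killed bacteria into mutant, control and rescue flies, and measure both transcripts at 6, 24, 48 and 72 hours. A stimulus that cannot replicate allows the response to decline, without continuing growth or host death confusing the comparison. The gene should advance if the mutant overshoots or stays elevated and the rescue corrects this. If the curves still coincide, it can reasonably be set aside.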